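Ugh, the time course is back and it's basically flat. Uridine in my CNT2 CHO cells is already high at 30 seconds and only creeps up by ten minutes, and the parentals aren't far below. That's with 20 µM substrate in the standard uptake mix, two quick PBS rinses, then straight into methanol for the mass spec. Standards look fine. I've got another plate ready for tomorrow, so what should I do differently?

My best bet is that you're mostly measuring the cells' own uridine, which would give a high, flat signal in both lines. If your standard mix contains an ENT inhibitor, particularly dipyridamole, it may make this worse by blocking efflux. If it has no inhibitor, rapid equilibration through the CHO cells' own ENTs is the other strong candidate.

For tomorrow, I'd do the following:

1. Use 13C/15N-labelled uridine at 20 µM if you can get it, with a different label for the internal standard. Either way, include no-substrate wells for both lines and each inhibitor condition at the first and last time points.
2. Rinse off the medium and compare uptake with no inhibitor, 50 nM NBMPR and 10 µM dipyridamole, keeping any preincubation short and consistent. NBMPR spares ENT2 and may keep the background lower, though that needs checking in CHO cells.
3. Run both lines in sodium buffer and in buffer with NMDG or choline replacing all sodium. That difference is your best measure of CNT2 activity.
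4. Sample at 15 seconds, 30 seconds, two minutes and five minutes, plus a zero where you add ice-cold substrate and remove it immediately. If wells are tight, keep the controls and use just 30 seconds and two minutes.
5. Stop with three fast, ice-cold washes containing 10 µM dipyridamole, then add cold 80% methanol. Two rinses can leave substrate behind, and plain PBS lets uridine leak out.

If the no-substrate wells are nearly as high as the dosed ones, the background is endogenous and labelled substrate is the lasting fix. If an inhibitor lowers the dosed parentals, ENT uptake was masking CNT2, whereas one that raises the no-substrate wells is probably trapping uridine. Keep whichever condition gives the best CNT2/parental ratio. If the zero is well above the no-substrate wells, you have wash carryover.

Should the background come down but the curve still plateau, uridine may be getting phosphorylated, which hides uptake from a method that measures only the parent. Use the earliest points, or follow labelled UMP and UTP too. If there is no sodium-dependent signal at all, check CNT2 surface expression before spending another plate.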